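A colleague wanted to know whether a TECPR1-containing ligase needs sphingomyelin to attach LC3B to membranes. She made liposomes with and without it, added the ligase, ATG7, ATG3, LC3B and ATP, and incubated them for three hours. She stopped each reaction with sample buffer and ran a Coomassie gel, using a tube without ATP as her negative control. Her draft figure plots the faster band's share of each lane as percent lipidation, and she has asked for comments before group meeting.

The figure cannot yet answer her question, because two different molecules can occupy that faster band. One is lipidated LC3B-II. The other is AMPylated LC3B, a soluble intermediate that ATG7 makes from LC3B and ATP. Liposomes that support no conjugation could therefore look active, hiding a strict sphingomyelin requirement. Her negative control offers no protection, since neither molecule forms without ATP.

She needs to repeat the reactions and collect the membranes while they are intact. Sample buffer has already dissolved those in her existing tubes.

She should preclear the protein stocks by centrifugation and include controls lacking ATG3, ATP or liposomes. The tube without ATG3 matters most, because it retains membranes and AMPylation while blocking conjugation. After incubation, she should spin at roughly 180,000 × g for 30 minutes and immediately draw off all the supernatant. Both fractions should be brought to the same final volume in sample buffer, with equal volumes run in adjacent lanes. After Coomassie staining, she should measure background-subtracted bands within the linear range and calculate:

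% lipidated = 100 × fast pellet band / sum of all LC3B bands in pellet and supernatant.

The fast supernatant band counts only toward the total. She should not simply subtract an unfractionated control lane, because productive reactions may consume the intermediate and so contain less of it.

Before replotting, she should confirm that the fast pellet band requires ATP, ATG3 and liposomes. The pellets without ATG3 or liposomes establish background, including protein stuck to the tube. She should also use a fluorescent lipid tracer to check that both compositions sediment well, since poor recovery of one would imitate a lipid preference. Longer spins or flotation can address that.

There is no established general size for the overestimate. The fast supernatant band's share of total LC3B will show how large it is in each of her conditions.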